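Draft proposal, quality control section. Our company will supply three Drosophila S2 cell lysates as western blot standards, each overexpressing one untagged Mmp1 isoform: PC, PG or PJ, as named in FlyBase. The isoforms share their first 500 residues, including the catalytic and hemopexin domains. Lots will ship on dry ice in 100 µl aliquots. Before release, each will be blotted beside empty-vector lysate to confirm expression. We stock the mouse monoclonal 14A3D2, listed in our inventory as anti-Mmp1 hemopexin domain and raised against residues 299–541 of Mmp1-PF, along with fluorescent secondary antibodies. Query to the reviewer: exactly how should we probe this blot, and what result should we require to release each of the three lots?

A blot against empty-vector lysate confirms expression when the antibody's epitope is present in the expressed protein and survives denaturation. With no tag to fall back on, everything here rests on that epitope. The inventory says hemopexin domain, and all three isoforms have one, so at first sight our stock should do.

But the antibody was raised against residues 299–541 of PF, and my products are only known to share residues 1–500. That leaves 41 residues of immunogen that I cannot assume any of them carries. A monoclonal binds one site, and the inventory label may simply describe the immunogen. Most of that fragment lies within the shared stretch, but an exposed terminal tail can be disproportionately immunogenic. If 14A3D2 binds there, a perfectly good lot could look blank, and I could not tell that from failed expression. An antibody raised against the catalytic domain avoids the ambiguity at little cost.

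Could secretion empty the lysates? Some Mmp1 will leave the cells, but overexpression should keep plenty in the secretory pathway, and lysate is what we sell, so it is the right material to test. S2 cells can make their own Mmp1, which the empty-vector lane accounts for, provided I require a clear excess at equal loading. Processing and glycosylation may shift or split bands, so demanding one exact mass would reject sound lots. Frozen shipment should not trouble a denatured standard.

I would buy the anti-catalytic-domain monoclonals 3A6B4, 3B8D12 and 5H7B11 and probe a reducing blot with them pooled, followed by fluorescent anti-mouse secondary. Release each lot only if it shows a band near its isoform's predicted size, clearly stronger than in equally loaded empty-vector lysate. I would not use 14A3D2 for release, because it risks missing these isoforms, although its failure is unproven.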